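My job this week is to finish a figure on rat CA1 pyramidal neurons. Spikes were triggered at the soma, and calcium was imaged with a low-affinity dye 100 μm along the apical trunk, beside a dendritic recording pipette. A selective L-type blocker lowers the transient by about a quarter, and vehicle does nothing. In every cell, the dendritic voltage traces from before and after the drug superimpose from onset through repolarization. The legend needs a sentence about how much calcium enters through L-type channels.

Before dividing, I should think about when subtraction misleads. It fails if a blocker alters the local spike, because the remaining channels then see a different voltage. Proximal apical dendrites of mouse layer-5 pyramidal cells can go either way. ML218 with NNC 55-0396 lowers their spike, so the lost calcium need not be mostly T-type. N-type block deprives BK potassium channels of activation, broadening the spike until calcium actually increases. The evidence is uneven across labs, so each new drug and site deserves its own voltage check.

I already have that check. The pipette sat where the calcium was imaged, and the spike kept its height and width. With no widening and no calcium rise, I have no reason to repeat the experiment with BK blocked.

I'll take 1 − drug/control for each cell and plot the mean with its confidence interval. My legend will read, "L-type channels account for approximately a quarter of spike-evoked calcium entry at this site." The overlaid voltage traces can go in an inset.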